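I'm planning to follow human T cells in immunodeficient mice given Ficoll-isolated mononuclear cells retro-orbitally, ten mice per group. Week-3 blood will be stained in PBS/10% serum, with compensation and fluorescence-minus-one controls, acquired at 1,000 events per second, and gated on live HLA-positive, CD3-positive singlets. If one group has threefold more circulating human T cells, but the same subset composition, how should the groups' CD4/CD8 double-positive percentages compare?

My starting point is that the double-positive percentage is a ratio within the human T cell gate, so tripling every subset should leave it unchanged. What could break that is an artefact that grows with abundance, and the one I'd consider is a CD4 cell and a CD8 cell being recorded as one event. Such a pair would be live, HLA-positive and CD3-positive, and neither compensation nor fluorescence-minus-one controls would expose it.

How often would that happen by coincidence? At 1,000 events per second, with a detection window of roughly a few microseconds, I'd expect around 0.3 to 0.5% of events to overlap with another. The partner must also be a human T cell of the opposite subset. Even if T cells made up half of all events, with equal CD4 and CD8 numbers, that gives roughly 0.1% false double positives before singlet gating, which then removes most of them. A threefold change in that residue amounts to hundredths of a percentage point.

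Cells physically stuck together don't depend on the event rate, so I should consider them separately. But blood is already a suspension, staining in PBS with serum gives little reason for extensive T cell clumping, and most pairs have a pulse width or area-to-height ratio that puts them outside the singlet gate. To create a difference of even one percentage point, several percent of the T cells would probably have to be paired in one group, which seems unlikely here. Human T cells activated in a mouse can also truly coexpress CD4 and CD8, so finding this population wouldn't itself make me suspect doublets.

I'd therefore expect about the same double-positive percentage in both groups. The group with threefold more circulating human T cells should have about threefold more double-positive cells per microlitre of blood, and your staining and gating plan is suitable for the comparison.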